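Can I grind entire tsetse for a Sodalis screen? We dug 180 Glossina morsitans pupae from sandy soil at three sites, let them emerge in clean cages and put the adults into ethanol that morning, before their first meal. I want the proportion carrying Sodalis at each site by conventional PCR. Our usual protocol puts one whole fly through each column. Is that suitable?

Yes, use whole flies. The abdomen causes trouble when you survey trypanosomes in adults that have fed in the wild, since swallowed parasite DNA reportedly persists there for up to eight days, against 24 hours in the head. Such surveys should use the head plus proboscis, which yields Sodalis, T. vivax, T. congolense and even T. brucei. Your flies have never fed, so they contain no meal residue, and their Sodalis came with them from the pupa. Removing the abdomen would only discard useful template. Follow your usual protocol.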